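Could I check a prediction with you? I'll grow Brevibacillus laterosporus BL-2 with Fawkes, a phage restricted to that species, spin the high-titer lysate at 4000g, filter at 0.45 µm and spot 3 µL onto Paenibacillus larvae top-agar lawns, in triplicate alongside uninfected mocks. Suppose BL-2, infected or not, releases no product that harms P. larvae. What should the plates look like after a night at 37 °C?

A spot test shows whether anything in the drop kills the lawn or stops it growing, so I'd start with what survives your preparation. The spin removes most cells and debris, and the 0.45 µm filter holds back the remaining cells and spores. That leaves spent medium, soluble material from the bacteria and, in the infected sample, plenty of Fawkes, which passes through easily. You've supposed that nothing released by BL-2 harms P. larvae, so the phage itself is the only candidate left.

Could it infect the lawn and make a clearing that looks like an antibacterial product? You'll certainly be putting a lot on: at an illustrative billion particles per mL, 3 µL holds about three million. But to make plaques, they would have to attach to P. larvae, deliver their DNA and multiply, and Fawkes is restricted to B. laterosporus. P. larvae belongs to a different genus and is outside that range. Even killing by sheer numbers, without replication, generally requires the phage to bind the cells, and there's no reason to expect that here. The particles should simply sit in the agar while the bacteria grow around them.

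So after a night at 37 °C, I'd expect continuous, evenly turbid lawns on all three replicates, with no clear zones, halos or individual plaques. The lysate spots should look just like the uninfected mock spots, and both should be as well grown as the surrounding lawn. You might see a faint outline where a drop dried or a dent where the tip touched, but the bacteria will have grown right across it.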